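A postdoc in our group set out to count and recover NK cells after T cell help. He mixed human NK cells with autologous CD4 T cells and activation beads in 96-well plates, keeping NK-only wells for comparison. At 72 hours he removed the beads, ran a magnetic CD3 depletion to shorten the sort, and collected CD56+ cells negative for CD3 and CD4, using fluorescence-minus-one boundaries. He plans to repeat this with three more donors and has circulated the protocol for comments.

The main weakness is that NK identity rests on the absence of T markers. During contact with activated T cells, NK cells can acquire surface CD3, sometimes a third or more of them, and also stain dimly for CD4. His gates discard these cells from co-cultures while leaving the controls intact. Yield is understated, and the lost cells probably include those that received help. The magnetic depletion may remove them too, and switching to CD5 may carry the same risk.

For the remaining donors, he should drop the depletion and proceed as follows.

1. Label all NK cells with CFSE before mixing, including controls, and add T-only wells.
2. At harvest, break up conjugates with EDTA and pipetting. Stain for viability, CD56, CD16, NKp46, CD3 and CD4, and gate live singlets tightly.
3. Select dye-positive cells, leaving room for dilution by division, and confirm NK markers. For any unlabelled cultures, use CD56 together with either NKp46 or CD16.
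4. Examine CD3 against CD4 last. Keep negative and dim cells, and exclude those matching T cell brightness in the same well. Fluorescence-minus-one boundaries would cut through real NK cells. Treat events bright for both lineages as likely conjugates.
5. Count every condition this way, and report the strict gate's loss for each donor as 1 − (strict count/inclusive count).
6. Assess sorted purity by label or NK markers. Reasonable starting targets are at least 95–98% of live cells, with under about 0.5% T cells or conjugates. Dim CD3 alone does not mean contamination.

The supporting evidence is narrow, CD4 transfer is inferred, and the dye-free gate needs validation. If populations overlap, he should sort the CD3-dim cells separately, confirm single cells under a microscope, and compare CD5, CD4 and CD40LG transcripts with sorted T cells. NK cells carrying transferred protein should contain little of this RNA.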